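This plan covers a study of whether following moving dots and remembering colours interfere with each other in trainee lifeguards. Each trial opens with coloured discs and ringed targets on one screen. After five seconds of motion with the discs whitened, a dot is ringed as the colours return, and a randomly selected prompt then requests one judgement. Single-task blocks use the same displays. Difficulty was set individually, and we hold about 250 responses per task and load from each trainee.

We will compare single-task and dual-task accuracy directly, within each trainee. The cost for each task will be logit(single accuracy) − logit(dual accuracy), with logit(p) = ln[p/(1−p)]. Estimates and confidence intervals will come from individual logistic regressions containing task, load and their interaction.

This comparison can mislead when tracking is inserted into a memory delay. Memory then has to last through a task that may receive priority, and the tracking cost can disappear from view. Here, both tasks start on the same screen, both probes arrive together, and trainees learn only afterwards which answer is wanted. That imbalance is absent, so the existing data need no adjustment and the experiment needs no redesign.

We will make the routine checks that baselines are below ceiling and that individual effects point the same way as the group effect. Reliable costs in both tasks will be reported as mutual interference. We will not assign that interference specifically to storage, because the two sets could also compete while being encoded.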